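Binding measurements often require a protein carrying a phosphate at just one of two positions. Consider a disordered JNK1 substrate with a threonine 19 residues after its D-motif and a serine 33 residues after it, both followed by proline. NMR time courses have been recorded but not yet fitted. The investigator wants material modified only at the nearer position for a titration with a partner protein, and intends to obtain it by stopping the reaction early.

Early quenching may enrich the wrong species. Between about 13 and 43 residues downstream, JNK1 rates reflect acceptor and flanks much more than proximity, and serine usually outpaces threonine. Fit both sites to p(t) = 1 − exp(−kt) first. If the distant site leads, and the binding question permits substitutions, match the flanks and put serine near and threonine far. Keep both downstream, because upstream sites may never finish. For independent sites, choose the quench time that maximises p_near(1 − p_far). Support is limited and varies between laboratories, so verify occupancies before titrating.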